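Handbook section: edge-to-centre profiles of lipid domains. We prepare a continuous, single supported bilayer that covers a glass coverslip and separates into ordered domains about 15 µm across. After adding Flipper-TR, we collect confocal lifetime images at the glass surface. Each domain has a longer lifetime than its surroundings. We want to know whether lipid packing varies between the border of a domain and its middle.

Each pixel averages the membrane within the optical slice. In attached cells or vesicles, outline pixels include upturned free membrane, which reads about 0.25 ns longer and creates a rim. This bilayer lies on the glass throughout, so ordinary profiling applies.

1. Outline each domain, because distances run from its border.
2. Bin photons by distance and fit each decay, since pooling improves precision. No rim correction is needed.
3. Compare border with centre directly, as both are equally supported. Read differences as packing, allowing for normal optical blur at the boundary.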